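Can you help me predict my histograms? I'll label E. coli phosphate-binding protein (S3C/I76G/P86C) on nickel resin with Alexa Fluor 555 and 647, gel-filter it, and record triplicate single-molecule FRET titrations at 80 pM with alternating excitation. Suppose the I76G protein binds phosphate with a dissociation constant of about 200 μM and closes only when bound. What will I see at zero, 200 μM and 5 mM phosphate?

Your 200 μM point is the one most sensitive to labelling, because dyes that favoured either conformation would shift the affinity. A threefold change would move occupancy there to 25% or 75%, while 5 mM would stay about 90% bound or more. However, positions 3 and 86 lie away from the phosphate-binding residues, and flexibly linked surface dyes usually perturb little, so I would plan around your stated constant.

At 80 pM protein, ligand depletion is negligible, and the closed fraction is [phosphate]/([phosphate] + 200 μM). After selecting bursts with both dyes by stoichiometry, you should see one open-state peak at zero phosphate. At 200 μM, the molecules will be about half open and half closed. At 5 mM, about 96% will be closed, giving essentially one peak, at higher FRET if closure brings your sites together as intended.

The midpoint will show two populations if the states outlast the roughly millisecond transit, or a merged intermediate peak if they exchange faster. Either way, the shift should be half complete near 200 μM.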